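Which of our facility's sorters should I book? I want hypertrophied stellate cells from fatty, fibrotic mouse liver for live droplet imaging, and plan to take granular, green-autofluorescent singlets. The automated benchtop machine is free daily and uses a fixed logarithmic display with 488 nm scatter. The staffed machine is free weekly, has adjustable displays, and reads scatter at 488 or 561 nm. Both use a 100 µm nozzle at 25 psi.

The usual worry with large cells is nozzle size and pressure, but those are identical and suitable on your two machines. The choice turns on your using a bulk optical property to stand for an internal structure. Sound and spoiled objects can both score well on such a property, with the spoiled ones scoring highest, and then you need to resolve differences within the positive population.

For these cells, side scatter can behave that way. The most granular green events tend to emerge opaque and without separate droplets, probably because they are damaged. A logarithmic display crowds them against the better cells, so you could collect a sample that is pure by fluorescence and largely useless for imaging. The evidence comes from one sorter, so treat this as something to check on yours.

Book the staffed machine, and ask for linear side scatter against logarithmic green fluorescence. Prefer 561 nm scatter, which avoids any contribution from droplet fluorescence excited at 488 nm, although that benefit is unmeasured. Test-sort medium and high bands and score 100–200 cells from each by phase contrast and fluorescence. If opaque cells dominate the upper band, set a ceiling there and collect the medium band, without borrowing channel values from another instrument. Plan on only about half being intact, sort two to three times your requirement before handling losses, and image that day.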